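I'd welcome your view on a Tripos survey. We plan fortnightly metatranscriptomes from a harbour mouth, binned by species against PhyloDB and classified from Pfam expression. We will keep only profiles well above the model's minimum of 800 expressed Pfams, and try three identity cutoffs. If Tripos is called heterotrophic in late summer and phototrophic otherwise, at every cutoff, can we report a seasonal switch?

Most people would ask whether the profiles are too sparse to classify, but your completeness filter covers that. I notice instead that all three analyses draw on one source. Adjusting settings within a method cannot show how much depends on having picked that method. Neuroscientists matching network layers to brain regions can get the same best layer from new listeners, and another layer from a new metric.

Here each cutoff filters hits to the same reference, and genes absent from it probably appear unexpressed at all three. Their agreement could persuade you of a switch that another reference wouldn't show.

The same reads and classifier can give Tripos a heterotrophic spell with one database and none with another. Repeat the binning with EukProt, changing nothing else, and plot the calls side by side, marking insufficient data separately from disagreement. Then compare photosynthesis with digestion and fatty acid degradation in each bin through the summer. Report a predicted switch only if it survives both checks.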